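Dear colleague,

A photosynthesis researcher naturally assumes that a repeatedly purified complex contains only its own pigments. Yet loose carotenoid can tag along, unequally in mutant and normal samples, and masquerade as an effect of the mutation. Another gentle separation shows which differences last.

A microbiologist may similarly assume that bacteria cultured from a lymph node were inside its immune tissue, although some were lodged in the capsule and attached vessels. Neither measurement distinguishes what is incorporated from what is merely attached. Now consider your project.

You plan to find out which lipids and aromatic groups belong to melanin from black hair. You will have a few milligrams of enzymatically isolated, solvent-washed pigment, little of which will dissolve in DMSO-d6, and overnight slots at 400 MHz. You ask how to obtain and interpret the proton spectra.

Your granules correspond to the complex or the node, and any clinging grease or digestion fragments to the carotenoid or outlying bacteria. If these dissolve readily, you will describe a pigment richer in lipids and aromatics than it is.

I can only suspect this for hair. In washed neuromelanin, however, the first extract shows an aromatic peak at 7.2 ppm that later extractions remove, so postpone your assignments. Start with 1 mg in 0.7 mL, stirred very slowly for 48 hours without sonication. Centrifuge, suppress the water signal, and allow roughly 8,000 scans. Give the same pellet fresh solvent two or three more times, keeping the acquisition identical, and record a diffusion spectrum. Accept as candidates only the signals that keep returning and diffuse slowly.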